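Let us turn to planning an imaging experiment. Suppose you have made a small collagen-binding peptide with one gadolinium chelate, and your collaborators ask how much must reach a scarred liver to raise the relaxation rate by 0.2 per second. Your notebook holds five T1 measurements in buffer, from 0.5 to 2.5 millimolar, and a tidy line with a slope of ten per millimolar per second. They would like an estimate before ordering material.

You will want to divide 0.2 by ten and answer twenty micromolar. But notice that your weakest sample was twenty-five times stronger than that. Peptide conjugates, even hydrophilic ones, can gather into assemblies as concentration rises. Assemblies tumble slowly and relax water more efficiently, and they come apart on dilution. Your slope could be about double the dilute relaxivity, in which case your collaborators need twice what you told them.

We have evidence for only a few peptides, and it is indirect, so ask your own compound. Prepare about eight samples from 0.02 to 2.5 millimolar. Replicate the blank and the weakest ones, where small errors matter most. For each, subtract the buffer's 1/T1 from the sample's and divide by the gadolinium concentration. Now plot those relaxivities against log concentration.

If they are level, your first answer stands. If they rise, divide 0.2 by the dilute plateau instead. If there is no plateau, use the lowest reliable point and warn that more may be needed. Remember that this remains a buffer estimate, because binding, field and temperature all matter in the liver.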